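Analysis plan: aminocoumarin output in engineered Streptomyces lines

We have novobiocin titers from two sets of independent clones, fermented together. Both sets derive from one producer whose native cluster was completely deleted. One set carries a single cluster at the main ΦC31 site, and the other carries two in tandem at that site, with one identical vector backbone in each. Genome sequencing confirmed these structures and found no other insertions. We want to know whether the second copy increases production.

Copy number is confounded with location when a native cluster is compared with that cluster plus another placed elsewhere. A single relocated copy might then account for all of the gain, or none. Findings on this are limited and vary among labs, so anyone making that comparison should check it with a relocated single-copy strain.

In our lines, every cluster occupies the same site. The comparison already holds location constant, and we will analyze it directly without building more strains.

We will average replicate flasks within each clone and plot all clone means. The dosage effect will be the mean two-copy titer minus the mean one-copy titer, reported with a 95% Welch confidence interval. No clone will be dropped merely for producing little. As routine quality control, we will confirm that the tandem repeat is still present at harvest.

If the interval lies above zero, we will conclude that the additional copy raises titer at this site in this background. If it includes zero, we will report how large a gain remains compatible with the data.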